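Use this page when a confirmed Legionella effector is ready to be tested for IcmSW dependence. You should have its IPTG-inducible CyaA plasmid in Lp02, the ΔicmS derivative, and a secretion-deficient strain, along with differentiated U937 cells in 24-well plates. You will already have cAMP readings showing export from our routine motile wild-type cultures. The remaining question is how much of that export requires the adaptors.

A quick comparison of motile cultures can make an independent effector look dependent. The ΔicmS strain alone loses the coupling protein DotL to proteolysis as stationary phase begins, so even perfectly matched cultures differ in their general ability to secrete.

1. Blot equal cell amounts for DotL every hour along your own growth curve, because density readings do not transfer between instruments.
2. Induce with IPTG for about 2.5 hours from early exponential phase, so that comparable amounts of fusion are ready in time.
3. Above all, harvest in late exponential phase, while density is climbing and mutant DotL still matches wild type. Dot/Icm is working by then, and waiting for peak motility brings the artifact back.
4. Spin equal numbers of washed bacteria onto the cells to synchronize contact, and assay cAMP an hour later.
5. Report (ΔicmS − background) / (wild type − background), using the secretion-deficient strain to remove signal unrelated to export.
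6. Run RalF and SdeA alongside. Expect about one for RalF and far less for SdeA. If RalF falls despite equal expression, suspect DotL loss and repeat with younger cultures.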